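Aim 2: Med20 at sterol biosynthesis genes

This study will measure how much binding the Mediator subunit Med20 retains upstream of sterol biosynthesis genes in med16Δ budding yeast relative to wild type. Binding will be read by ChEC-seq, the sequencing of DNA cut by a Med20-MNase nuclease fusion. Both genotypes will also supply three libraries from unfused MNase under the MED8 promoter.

The natural first calculation is fusion divided by control. However, Med16 deletion increases this control's signal in budding yeast, so division can understate retained binding.

We will compare genotypes for control counts per million in our scored windows, and for fusion abundance by western blot. If neither differs, division stands. Altered abundance will prompt us to try rapid Med16 depletion. If the control alone moves, we will add each library's log2 ratio of 500 bp upstream to 500 bp around gene ends, a usable though not demonstrably superior measure, and report changes both support.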